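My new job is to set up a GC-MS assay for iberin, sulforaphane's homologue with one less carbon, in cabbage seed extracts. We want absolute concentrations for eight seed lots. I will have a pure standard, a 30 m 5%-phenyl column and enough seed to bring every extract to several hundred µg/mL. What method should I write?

Sensitivity is what people usually fret about, but these concentrations should be ample for full scan. I'm more interested in having to keep a possibly unstable molecule hot for minutes. Whenever detection involves conditions that can alter molecules, part of the readout may be the method's own handiwork. PCR on unspliced bZIP60, a plant transcript, gives a little apparently spliced product, probably because folded template is miscopied, and it takes a known unspliced template to expose that.

My known input is the pure standard, and my suspect is heat. Sulforaphane decomposes inside GC columns to 3-butenyl isothiocyanate. Iberin has the same sulfoxide group, so I suspect it will give allyl isothiocyanate. I would then undercount iberin and might credit the product to the cabbage, which can make it naturally.

For sulforaphane, the answer is to hold the oven at 150 °C until it elutes. A 225 °C inlet at 20:1 split destroys under 1%, and a 290 °C transfer line nothing detectable. I'll start with those settings and a 14-minute hold, though none is established for iberin.

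Then I'll inject the standard and plot the expected product's molecular ion, m/z 99, over the whole run. A sharp early peak would implicate the inlet and call for more split. Column breakdown should instead give a broad hump just before iberin, which I'd overlook by checking only the usual retention time. If that hump appears, I'll lower and lengthen the hold until it goes.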